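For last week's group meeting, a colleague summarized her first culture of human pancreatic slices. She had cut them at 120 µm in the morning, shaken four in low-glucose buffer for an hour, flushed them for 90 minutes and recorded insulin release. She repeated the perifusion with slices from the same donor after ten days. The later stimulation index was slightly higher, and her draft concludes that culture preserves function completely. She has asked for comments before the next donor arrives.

Pancreatic slices tested within hours of sectioning respond less to glucose than they do a day later, probably because of passing stress. Her washes were standard, but such washes do not appear to provide recovery. Her ten-day slices may therefore have lost function and still beaten an artificially low reference. The draft should drop its claim of complete preservation, and there is no established factor for repairing the first measurement.

With the next donor, she should let the reference slices recover for around 24 hours. They belong on collagen- and fibronectin-coated perfluorocarbon dishes, which supply oxygen from below, at three or fewer per 1 mL of protease-inhibited medium. She should hold them at 30 °C, refreshing the medium at 8–12 hour intervals, before her usual washes and perifusion. She can then scale each fraction to mean basal insulin and compare curve areas with that donor's day-ten run, checking absolute secretion for leakage.

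Since the recovery period has not been widely validated, I would also keep a cutting-day run on consecutive slices to gauge its effect.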